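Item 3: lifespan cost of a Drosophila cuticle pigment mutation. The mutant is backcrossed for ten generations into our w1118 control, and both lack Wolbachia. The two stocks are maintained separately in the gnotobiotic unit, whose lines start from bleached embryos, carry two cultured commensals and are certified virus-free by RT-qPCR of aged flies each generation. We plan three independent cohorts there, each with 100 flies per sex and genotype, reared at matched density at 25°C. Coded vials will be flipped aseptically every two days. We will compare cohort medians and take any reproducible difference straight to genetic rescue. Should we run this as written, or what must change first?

Our first worry with any lifespan comparison is genetic background. Ten backcrosses into the actual control stock remove nearly all unlinked donor material, although a stretch around the mutation will remain, and separately kept stocks can drift afterwards. Either could produce a reproducible difference unrelated to pigment. But we are sending any such difference straight to rescue, which is the test that separates the gene from its passengers, so more crossing would buy us little.

Separate maintenance could also let each stock acquire its own infections or gut community. That would be awkward, because a persistent virus could shorten life in every cohort and look just like a genotype effect. Here, though, both lines lack Wolbachia, start from bleached embryos and receive the same two commensals. Viral testing happens every generation in aged flies, where a lingering infection should be easiest to find, and the experiment stays in the unit with aseptic transfers. If the mutant handles those commensals differently, that is part of its phenotype under these conditions.

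We should then ask whether handling or sampling could mislead us. Matched density takes care of larval crowding, coding protects the scoring, and fresh food every two days limits deaths in sticky medium. That interval is also fine enough for lives lasting a couple of months. Flies sharing a vial are not fully independent, but comparing cohort medians avoids pretending that they are. Three cohorts of 100 per sex and genotype could miss a very small cost, yet they suit a search for an effect large and consistent enough to rescue.

We should run this as written. I am confident that the design covers the likely sources of a false difference, and the planned rescue is the right next step for attributing a reproducible one to the pigment gene.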